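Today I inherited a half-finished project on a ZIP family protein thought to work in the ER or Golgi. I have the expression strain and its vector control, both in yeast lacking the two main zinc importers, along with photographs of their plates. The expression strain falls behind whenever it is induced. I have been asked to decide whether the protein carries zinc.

My instinct is to supply zinc, but if these struggling cells got worse, I could be seeing two unrelated injuries. They might already have too much cytosolic zinc, released from the organelles. Removing some is more revealing, because that should not fix an expression burden. I will spot both strains on inducing plates with and without cell-permeable TPEN, starting at 20 µM and easing off if the control suffers. Only improvement in the expression strain itself counts. With so little precedent, I will call that consistent with transport and check it by zinc add-back.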